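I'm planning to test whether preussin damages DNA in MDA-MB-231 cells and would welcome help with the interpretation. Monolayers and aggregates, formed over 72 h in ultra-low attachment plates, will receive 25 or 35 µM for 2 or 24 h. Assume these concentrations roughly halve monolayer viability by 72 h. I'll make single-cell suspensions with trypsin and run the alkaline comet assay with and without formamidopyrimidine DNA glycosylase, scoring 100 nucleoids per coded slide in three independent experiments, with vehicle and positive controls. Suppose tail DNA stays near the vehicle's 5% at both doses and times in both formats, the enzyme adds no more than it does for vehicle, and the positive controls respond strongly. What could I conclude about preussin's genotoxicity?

I start from what the comet assay was built around: living cells, such as lymphocytes, that can be embedded quickly as a single-cell suspension. It assumes that breaks come from the treatment and that they survive until lysis. Do these cultures meet those conditions?

My first thought is cell death, since these doses eventually halve viability and dying cells fragment their DNA. But that would increase tail DNA, and here there is no increase to explain. To hide genotoxicity, nearly all the damaged cells would have to detach or disintegrate while the survivors remained untouched. That is implausible at 2 h with doses that take 72 h to halve viability. I would still collect floating cells at 24 h and record viability at harvest, but the later toxicity mainly reassures me that the doses are biologically active.

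Then I wonder about the aggregates, which take longer to dissociate and may restrict drug entry. Trypsinisation could add breaks or allow some to be repaired. The 5% vehicle baseline shows little handling damage, and the strong positive controls show that damage survives processing. A small, rapidly repaired signal or an underexposed core remains possible, but neither explains why the fully exposed, quickly harvested monolayers are also negative. I am assuming that one positive control is an oxidant, such as potassium bromate, that demonstrates the enzyme is working.

I would conclude that preussin at 25 and 35 µM causes no detectable strand breaks, alkali-labile sites or Fpg-sensitive oxidised purines in these cells at 2 or 24 h, in either format. That is a sound negative, and it suggests that the loss of viability is not driven by those lesions. A general claim of non-genotoxicity would also need micronucleus and mutation assays with metabolic activation, because this assay does not assess chromosome loss or mutations and is poor at detecting crosslinks.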